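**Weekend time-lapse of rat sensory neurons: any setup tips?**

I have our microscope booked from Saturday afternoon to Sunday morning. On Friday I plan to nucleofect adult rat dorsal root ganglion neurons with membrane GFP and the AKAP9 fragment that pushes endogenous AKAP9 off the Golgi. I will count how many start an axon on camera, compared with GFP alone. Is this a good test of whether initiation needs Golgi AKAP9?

**Best answer:** That fragment compromises long-term survival in these neurons and can ruin an overnight movie. Reserve it for short assays in healthy cells. Try CRISPR knockout first, with a non-targeting guide, and confirm depletion at your filming times by staining AKAP9 and GM130. Score initiation in living, initially axonless cells and list deaths separately. Knockout might only delay the harm, since it is unclear whether the fragment or Golgi AKAP9 loss is responsible. Follow the cells through Monday, and call it an initiation defect only if knockouts survive like controls.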